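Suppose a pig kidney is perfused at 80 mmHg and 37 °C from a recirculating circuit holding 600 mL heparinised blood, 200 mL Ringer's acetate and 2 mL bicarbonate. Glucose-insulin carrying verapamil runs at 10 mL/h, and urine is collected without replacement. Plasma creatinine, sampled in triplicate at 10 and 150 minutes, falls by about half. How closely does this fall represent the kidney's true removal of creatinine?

In a recirculating circuit, the amount of creatinine present is its concentration multiplied by the volume it occupies. The concentration falls when the kidney filters creatinine and returns much of the filtered water to the blood, or when creatinine-free fluid is added.

Could dilution account for much of the fall here? The Ringer's acetate and bicarbonate are already mixed in by the 10-minute sample, so only the infusion counts. Over 140 minutes it adds about 23 mL to roughly 800 mL. That would lower creatinine by about 3%, or 4% if only the plasma volume is counted. Halving the concentration by dilution would take many hundreds of millilitres, so the infusion is far too small to explain it.

Urine leaves without replacement, and an output of just 10 mL/h cancels the added volume. Any greater output shrinks the circuit, so that somewhat more creatinine has gone than the concentration suggests. For example, 100 mL of urine would leave roughly 725 mL at half the starting concentration, meaning that about 55% had been removed.

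The fall therefore represents real excretion, and it is a good approximation at modest urine output. The kidney has removed about half of the circulating creatinine, or more if it made a lot of urine. For an exact amount, multiply the volume of urine collected between the samples by its creatinine concentration.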